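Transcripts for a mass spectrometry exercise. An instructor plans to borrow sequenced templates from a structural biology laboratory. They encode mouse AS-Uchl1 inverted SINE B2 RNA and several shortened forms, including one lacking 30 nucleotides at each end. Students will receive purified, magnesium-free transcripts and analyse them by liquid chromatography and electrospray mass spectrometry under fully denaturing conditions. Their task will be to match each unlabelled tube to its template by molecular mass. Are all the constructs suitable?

Whether a shortened RNA is suitable depends on which property it must preserve. When it stands in for a folded parent, its base pairing matters. In this SINE B2 RNA without magnesium, removing 30 nucleotides per end disrupts native core pairing, while additional 3′ trimming restores it. Structural work consequently requires comparing each fragment's imino proton NMR spectrum, a readout of pairing, with that of the intact molecule.

The class will measure only the masses of denatured strands. Rearranging base pairs changes no covalent bonds, so a misfolded transcript weighs exactly what a natively folded one does. Nothing the students conclude depends on the fold.

The ordinary procedure therefore applies. Calculate each expected mass from the transcribed sequence, including its terminal phosphate groups. Acquire the spectra, deconvolute the charge states, and match the resulting masses to the list, allowing as usual for salt adducts and extra nucleotides added by the polymerase. The instructor should use the whole set as it stands.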